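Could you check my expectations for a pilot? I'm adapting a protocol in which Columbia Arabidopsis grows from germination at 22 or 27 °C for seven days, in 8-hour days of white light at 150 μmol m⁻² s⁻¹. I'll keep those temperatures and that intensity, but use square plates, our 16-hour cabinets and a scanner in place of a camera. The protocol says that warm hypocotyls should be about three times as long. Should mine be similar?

You are borrowing an effect size while changing one of the conditions under which it holds. Where environmental inputs interact, a setting that works well in one combination can be poor in another, so copying most of a method may preserve little of its result.

The change that matters is from 8 to 16 hours of light. At 150, Columbia warmed from germination can gain about 200% in short days, but responds only marginally in long days. Expect short seedlings at both temperatures, which could send you hunting for a faulty heater or a mislabeled seed stock. The reason for this dependence isn't settled.

Intensity, schedule and day length have to travel together. The simplest course is to restore 8-hour days. If your cabinets must stay at 16, use 21 versus 27 °C and one of two designs. Either lower the light to about 10 and give four days at the assigned temperature straight after stratification, expecting a gain of roughly 150%, or set it to 100, keep everything cool for four days, and warm half for four more, expecting a still larger gain.

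Day-length effects vary between setups, so compare both photoperiods if you can borrow space. Include the photoreceptor mutant cry1 too. It may trail wild type in percent response in either of those long-day designs, but if it responds strongly while Columbia barely moves, dim the light further or add the cool start.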